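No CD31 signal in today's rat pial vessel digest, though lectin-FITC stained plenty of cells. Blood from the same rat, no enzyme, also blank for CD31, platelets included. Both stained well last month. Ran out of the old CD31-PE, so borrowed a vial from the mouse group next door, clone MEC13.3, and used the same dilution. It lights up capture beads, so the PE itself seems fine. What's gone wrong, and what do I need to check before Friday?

The borrowed antibody is almost certainly the problem. MEC13.3 is raised in rat against mouse CD31 and isn't expected to recognise rat CD31. The blank undigested blood argues against enzyme damage, and capture beads bind antibodies regardless of their target.

Before Friday:

1. Order or borrow an anti-rat CD31-PE, such as TLD-3A12, ideally matching the clone on last month's order.
2. Titrate it on rat blood, using platelets as the positive control, then confirm on a little digest.
3. Redo compensation with beads that capture mouse IgG, since TLD-3A12 is a mouse antibody.

If it can't arrive in time, I'd postpone rather than rely on the lectin. Griffonia lectin binds macrophages, and in rat brain arteriole digests it can label smooth muscle instead of endothelium. That varies between labs, so check last month's plots. If the lectin and CD31 marked the same cells, gating lectin-positive, CD45-negative cells with anti-rat CD45 (OX-1) will do as a stopgap, except for anything that must match last month's data.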